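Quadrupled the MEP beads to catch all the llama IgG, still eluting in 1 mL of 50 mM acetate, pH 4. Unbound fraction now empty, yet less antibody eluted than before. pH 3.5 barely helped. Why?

Most likely 1 mL of 50 mM acetate is too little buffer for that many beads. MEP releases IgG when its pyridine groups (pKa about 4.8) take up protons, so the beads themselves consume acid. You now have four times the ligand and more trapped wash buffer against the same 50 µmol of acetate, plus spare capacity to rebind IgG. Going to pH 3.5 adds little, because acetate is already about 85% in the acid form at pH 4.

Stronger acetate can help more than lower pH, though not with every bead and antibody. Check by comparing 0.05, 0.2 and 0.5 M at pH 4 on aliquots at your current bead concentration. Stronger buffer also releases more albumin, so judge by gel and choose the weakest that gives enough IgG.

Measure each eluate's pH before neutralizing it.

- If it is above about 4.3, you need more buffer. Use stronger acetate, scale up to 4 mL per elution, or both. Mix for 10 minutes, repeat two or three times, and check each fraction's pH and A280.
- If it is near 4 but recovery stays low, rebinding is likely. Larger, repeated elutions should help. For stubborn material, try 50 to 100 mM glycine at pH 3.
- If neither works, run the washes and a few beads boiled in SDS buffer on a gel to locate the antibody. Llama heavy-chain antibodies give reduced bands around 43 to 46 kDa.

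Keep the beads, since your IgG is probably still on them, and neutralize eluates promptly with 1 M Tris, pH 8.5 to 9, allowing more for stronger acetate. Next time, try twice the original bead amount, finish with a weakly buffered wash, and scale the elution with the beads.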